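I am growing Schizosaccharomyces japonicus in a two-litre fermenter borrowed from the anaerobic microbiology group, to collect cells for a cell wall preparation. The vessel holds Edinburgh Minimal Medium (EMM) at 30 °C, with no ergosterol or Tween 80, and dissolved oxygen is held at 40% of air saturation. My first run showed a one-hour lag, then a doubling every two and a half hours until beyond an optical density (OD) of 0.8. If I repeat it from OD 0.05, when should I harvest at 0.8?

Plan to harvest about eleven hours after inoculation.

Scheduling this yeast in EMM becomes uncertain when oxygen is excluded. It can then grow without sterol supplements, even at close to its aerobic pace at 37 °C, but not every laboratory gets growth and the discrepancy is unexplained. An oxygen-free run would need its own trial, seeded from an anaerobic culture in EMM. Your controller holds oxygen at 40% of air saturation, so your cells are aerobic and your existing curve is the right guide.

Keep the medium as it is, and prepare the inoculum as you did before so that the lag is similar. The time to harvest is lag + ln(target OD/starting OD)/μ, where μ is ln(2) divided by the doubling time. Going from 0.05 to 0.8 is a sixteenfold increase, or four doublings. Those take ten hours, and the lag adds one.

Use the same aeration settings, take a routine reading around nine hours to refine the timing, and collect the cells when they reach your target.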